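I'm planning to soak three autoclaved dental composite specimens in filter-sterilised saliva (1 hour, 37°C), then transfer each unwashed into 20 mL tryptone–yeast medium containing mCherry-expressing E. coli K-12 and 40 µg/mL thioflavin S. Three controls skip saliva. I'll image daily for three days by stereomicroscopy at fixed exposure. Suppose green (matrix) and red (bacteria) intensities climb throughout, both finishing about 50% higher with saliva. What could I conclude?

You could conclude that biofilm accumulates on the composite over three days and that saliva pretreatment increases it, giving about 50% more bacterial and matrix signal. Since both rise in proportion, this suggests more biofilm with a similar amount of matrix per cell.

Residual saliva could bind some thioflavin S, but there is very little of it. A carryover of roughly 20–50 µL would be diluted 400- to 1,000-fold in your medium, and the adsorbed pellicle is only a thin protein film. Any staining of that film would add a small, early background, which would not keep climbing for three days. Moreover, mCherry does not depend on the dye and shows the same 50% increase, so saliva staining is not a credible explanation for the difference.

The likely explanation is that the pellicle helps this E. coli strain attach or remain on the surface. Plot both time courses with each specimen as one replicate, and report the increase as approximate, showing the spread among the three specimens per group.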